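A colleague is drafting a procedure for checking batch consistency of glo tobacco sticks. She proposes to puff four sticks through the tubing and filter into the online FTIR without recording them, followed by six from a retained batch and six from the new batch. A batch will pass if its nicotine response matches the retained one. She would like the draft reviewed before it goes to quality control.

This order could make identical batches look different. With IQOS, nicotine initially peaks with the volatile gases and then arrives ever later, so the unrecorded sticks would be the least delayed. Whether glo follows suit needs checking. Starting clean, run at least ten sticks from one batch, tracking nicotine's delay and total yield, tail included. Then clean, renew the filter and test one more for recovery. If both measures stay level, count every stick. If either moves, trial three or four sticks per clean path and fresh filter, and require agreement with pad collection before approving the procedure.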